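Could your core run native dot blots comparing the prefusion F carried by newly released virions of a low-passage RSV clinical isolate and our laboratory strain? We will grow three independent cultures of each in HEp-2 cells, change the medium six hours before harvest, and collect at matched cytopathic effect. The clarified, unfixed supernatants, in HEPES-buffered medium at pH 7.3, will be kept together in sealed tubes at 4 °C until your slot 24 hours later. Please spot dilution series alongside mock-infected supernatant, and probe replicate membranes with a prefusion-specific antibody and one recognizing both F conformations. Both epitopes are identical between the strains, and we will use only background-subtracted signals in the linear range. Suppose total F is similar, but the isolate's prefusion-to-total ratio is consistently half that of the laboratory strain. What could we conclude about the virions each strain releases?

A halved ratio cannot readily be blamed on detection. The epitopes are identical, the signals are in the linear range, and similar total F makes unequal loading an unlikely explanation. Consistency across three independent cultures argues against a stray bad preparation. Mock subtraction cannot remove F on vesicles shed by infected cells, although fresh medium and matched cytopathic effect limit unequal accumulation of debris. The result would therefore be credible evidence that the two supernatants differ when spotted.

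The claim, however, concerns newly released virions, and these will have spent up to six hours in the incubator and another 24 in the refrigerator. Prefusion F is metastable, and its conversion to the postfusion form is irreversible. Buffering and sealed tubes guard against pH drift and evaporation, but neither locks the conformation, and refrigeration cannot be assumed to do so. Would both strains lose prefusion F at the same rate because their tubes sit together? Residues outside the two epitopes can alter stability, and laboratory passage may have selected for virions that tolerate handling.

Suppose both strains release virions with 80% of their F in the prefusion form. If the laboratory strain falls to 60% before spotting and the isolate to 30%, the ratio is halved with no difference at release. Total F stays similar, because that antibody recognizes both forms. Every replicate agrees, because each undergoes the same wait. An isolate that really released half as much prefusion F, then lost it at the laboratory strain's rate, could give identical blots.

The supportable conclusion is that the isolate's material has a lower prefusion share after collection and a day at 4 °C. Whether unequal decay actually occurs is unknown, but it could account for the entire effect. The harvest should therefore be moved to meet the slot, with each supernatant spotted immediately and again after 24 hours. A gap that emerges during storage would indicate different stability, while one already present and unchanged would support a difference in material up to six hours old.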